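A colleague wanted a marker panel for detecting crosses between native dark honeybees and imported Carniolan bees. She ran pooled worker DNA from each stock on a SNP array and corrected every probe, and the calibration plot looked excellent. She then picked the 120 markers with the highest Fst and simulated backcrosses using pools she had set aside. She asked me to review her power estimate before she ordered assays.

Her estimate may be optimistic. Array pools can exaggerate Fst despite excellent calibration, possibly because rare shared alleles read as absent, and her reserved pools share that bias. She should type some bees both singly and pooled, then compare Fst against the same opposite stock. Before simulating, she should replace 0 and 1 with 0.025 and 0.975. For every frequency f, she should then draw from Beta(200f, 200(1 − f)), keeping the first value nearer the other stock. This heuristic has had little testing, so she should confirm that panel Fst drops by at least her measured inflation.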